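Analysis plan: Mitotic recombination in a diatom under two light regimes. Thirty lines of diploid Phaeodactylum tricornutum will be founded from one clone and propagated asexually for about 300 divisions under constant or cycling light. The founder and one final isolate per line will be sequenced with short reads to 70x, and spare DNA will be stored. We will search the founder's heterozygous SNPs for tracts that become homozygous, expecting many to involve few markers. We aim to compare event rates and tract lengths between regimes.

The usual approach scores every run of two or more homozygous markers as an event, which admits calls that may not reproduce. In hybrid yeast, tracts with fewer than ten SNPs, and especially with two or three, sometimes include genotypes inconsistent with spores of the same line. This occurs despite high depth, unique mapping and indel realignment. Tracts with at least ten SNPs withstand that check. We will therefore proceed as follows.

1. We will join consecutive newly homozygous markers into tracts and record the SNP count and physical span of each.

2. Tracts with at least ten SNPs will enter the primary set, regardless of span. Smaller tracts will be retained as candidates, since falling below the threshold does not show that they are false.

3. We will calculate each line's rate as accepted events divided by cell divisions, and summarise tract lengths from the same events. We will repeat both calculations with a two-SNP threshold to learn whether the comparison of regimes depends on this choice.

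4. A value drawn from a single yeast hybrid and pipeline need not suit a diatom, so we will calibrate it. About ten short tracts and four longer ones, taken from both regimes, will be Sanger sequenced in the isolate and founder. Confirmation will require both alleles in the founder and only the called allele in the isolate. Tracts with mixed results will remain candidates.

5. Confirmed short tracts will join the primary set. We will reduce the threshold only after validating a substantially larger sample, and will raise it and retest if the longer tracts fail.

6. Every rate and length distribution will carry its threshold, because real events covering fewer markers are omitted unless individually confirmed. Candidates will appear in their own table.

The effect of light regime will be judged on the primary set.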